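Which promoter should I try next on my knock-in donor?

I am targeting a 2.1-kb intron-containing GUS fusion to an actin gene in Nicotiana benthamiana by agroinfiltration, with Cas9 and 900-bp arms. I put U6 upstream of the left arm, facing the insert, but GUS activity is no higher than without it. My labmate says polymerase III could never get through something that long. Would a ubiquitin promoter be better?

Try U6 at the other end first. So far you have learned only that it does not help from the left, reading forward. Early termination does not rule it out, because the goal is to open the donor duplex, and a partial transcript may be enough.

Clone U6 outside the right arm so that it reads antisense to GUS. Keep guide sites around the entire module, promoter included, so that it is released from the T-DNA. Run this alongside your two existing donors without changing the nuclease or guides. Harvest at two days and calculate each donor's activity divided by that of the promoterless one. Get at least three independent experiments before picking the highest. Placement can make the difference between no gain and roughly fourfold.

I would not retreat to the promoterless donor yet either, since you could regenerate a large batch and recover nothing.

The support for the right end is narrow, and your locus may differ. The mechanism is also unproven, so include an inactive-U6 control if you want to credit transcription for any gain.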